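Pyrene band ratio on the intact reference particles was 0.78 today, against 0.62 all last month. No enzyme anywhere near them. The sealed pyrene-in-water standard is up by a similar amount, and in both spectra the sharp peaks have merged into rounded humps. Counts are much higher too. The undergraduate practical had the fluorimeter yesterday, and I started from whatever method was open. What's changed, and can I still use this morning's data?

The emission slit has almost certainly been left wider. That lets in more light and blurs neighbouring bands together, which raises the counts and pushes I3/I1 towards 1. Since the sealed standard moved too, there's no reason to suspect your particles.

Save this morning's settings, then compare them with a file from last month. Restore the emission slit, typically 1 to 2 nm for pyrene, and check the excitation slit and wavelength, step size, scan speed and detector voltage. Rerun the standard, and if the sharp peaks and usual ratio return, confirm with the reference particles and carry on. If it's still rounded, look for smoothing or a long response time, and check any manual slits. Should all of those match, ask the instrument manager to check that the slit is actually moving.

This morning's ratios can't be compared with last month's, and I wouldn't subtract an offset, because the distortion depends on the shape of each spectrum. Samples measured with identical settings today may still show rough trends, and broad features such as the excimer band may be usable if the detector wasn't saturated. Remeasure whatever is stable and repeat any time courses you need numbers from.

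Save your own named method, read-only if possible, and start each session with the standard.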